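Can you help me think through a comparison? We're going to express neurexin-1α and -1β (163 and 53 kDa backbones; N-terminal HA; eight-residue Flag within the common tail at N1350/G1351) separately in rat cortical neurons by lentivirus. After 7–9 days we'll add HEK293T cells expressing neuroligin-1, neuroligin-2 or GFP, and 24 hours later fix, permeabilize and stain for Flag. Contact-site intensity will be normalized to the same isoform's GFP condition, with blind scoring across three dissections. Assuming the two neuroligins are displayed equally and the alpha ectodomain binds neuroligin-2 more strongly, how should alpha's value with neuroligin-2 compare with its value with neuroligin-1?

The measurement depends on neuroligin trapping mobile neurexin where an axon touches a HEK293T cell. With equal ligand display, stronger binding should retain more neurexin, provided the labelling and handling preserve that difference.

The Flag insert does more than supply an epitope, since it adds a charged segment to a tail involved in trafficking. It could alter expression or surface delivery. However, an internal insertion leaves the extreme C-terminal PDZ-binding motif intact and lies across the membrane from the neuroligin-binding site. The same construct also meets both neuroligins, so any modest delivery defect is shared. It would have to nearly eliminate surface neurexin to erase the comparison, which is unlikely for this small insert. Staining unpermeabilized cells for HA could confirm delivery if recruitment proved unexpectedly weak.

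Fixation and detergent also have side effects. Aldehyde can modify the lysines in Flag, and permeabilization exposes tagged protein in transport vesicles as well as at the surface. Epitope loss should be similar with either neuroligin, while the internal pool mainly adds background and compresses the fold enrichment. Reversing the order would require substantial selective masking or internal accumulation, and nothing here suggests either. The cytoplasmic epitope also cannot be covered by bound neuroligin.

Finally, the HEK293T cells present abundant ligand for 24 hours, which could let even the weaker interaction approach saturation. That may narrow the gap, but abolishing it would require both ligands to capture nearly all available alpha. Enrichment from cell contact alone is accounted for by the GFP condition.

Alpha's normalized value should therefore be higher with neuroligin-2 than with neuroligin-1. Both values share the same GFP denominator, so normalization preserves their order, and the size difference between alpha and beta does not enter into it. Neuroligin-2 should give a value above one, with neuroligin-1 nearer one, although their ratio need not equal the ratio of affinities.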